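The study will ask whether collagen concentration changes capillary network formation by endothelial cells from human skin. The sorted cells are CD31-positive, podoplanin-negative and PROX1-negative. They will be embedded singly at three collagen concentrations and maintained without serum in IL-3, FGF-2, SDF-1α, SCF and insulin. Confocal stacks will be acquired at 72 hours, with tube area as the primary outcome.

The standard analysis treats area in five-factor medium as a measure of tube formation, which is misleading when the cells are dermal lymphatic endothelium. Such cells mostly produce cords that appear to fragment, and the remedy is to supply forskolin, IBMX, SB239063 and tubacin from the first feeding. Our cells lack both podoplanin and PROX1, which identifies them as blood endothelium. That concern does not apply, and we will retain the ordinary medium and analysis.

An analyst blinded to collagen concentration will confirm lumens in orthogonal views and outline tubes at coordinates specified in advance. Imaging depth and segmentation settings will be identical across conditions. Field values will be averaged within gels, and gel values within each independent preparation and concentration.

We will model tube area with collagen concentration as a categorical factor and preparation as a block, reporting differences with 95% confidence intervals. Gels will be excluded only for predefined technical faults, such as contamination. Low tube area in an intact gel will count as a valid observation.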